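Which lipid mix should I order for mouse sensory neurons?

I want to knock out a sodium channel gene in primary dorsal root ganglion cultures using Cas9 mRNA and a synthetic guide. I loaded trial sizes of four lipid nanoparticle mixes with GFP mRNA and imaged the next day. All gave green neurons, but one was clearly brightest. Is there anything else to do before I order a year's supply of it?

Yes, compare all four by editing first. GFP reports delivery of one short transcript, while a knockout needs a long transcript and a small guide working in the same cell. Formulations can handle these cargoes so differently that one several times brighter edits worse. The evidence is limited and comes from human neurons, so check in your cultures.

1. Load each tolerated mix with Cas9 mRNA and the same chemically modified guide, 1:1 by mass.
2. Start at 125 ng total RNA per 20,000 cells in 100 µL. Add a lower dose to reveal differences hidden by saturation, with at least three wells per condition.
3. Sequence the target at about two weeks, since indels accumulate slowly in neurons.
4. Divide each mix's mean indel fraction by that of your current favorite at the same dose and time, and compare viability.
5. Confirm the winner with new particles and a new culture before ordering. If the gap is within batch variation, decide on toxicity and cost.

Your brightest mix may still win, but the images cannot tell you that.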